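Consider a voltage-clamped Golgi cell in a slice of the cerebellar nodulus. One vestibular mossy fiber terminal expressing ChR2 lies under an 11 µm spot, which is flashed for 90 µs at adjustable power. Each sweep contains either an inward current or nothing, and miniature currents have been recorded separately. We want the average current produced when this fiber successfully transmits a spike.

The customary estimate averages successes at 50% failures, but it assumes that stimulus strength affects only whether release occurs. Light on a terminal may also affect how much occurs.

Let E be power × duration, q the quantal current, P(E) the success probability, and n(E) the mean number of vesicles per success. The mean response is M(E) = P(E) × n(E) × q. Excluding failures gives A(E) = n(E) × q, which removes P but can still depend on E.

If slow depolarization near threshold restricts calcium entry, n approaches one and A approaches the miniature size. Where a normal success releases two or three vesicles, we recover about 40% of the answer.

We therefore need the range where A stops depending on E. For each terminal, increase E from below threshold, with 80–100 repeats per value. Read A at the lowest E where A and P are both flat and latency is short with little scatter. Since failures no longer certify one fiber, require that displacing the spot by about its diameter eliminates responses.

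This mechanism is unconfirmed and observations vary across laboratories, so test whether your A actually rises from near q.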